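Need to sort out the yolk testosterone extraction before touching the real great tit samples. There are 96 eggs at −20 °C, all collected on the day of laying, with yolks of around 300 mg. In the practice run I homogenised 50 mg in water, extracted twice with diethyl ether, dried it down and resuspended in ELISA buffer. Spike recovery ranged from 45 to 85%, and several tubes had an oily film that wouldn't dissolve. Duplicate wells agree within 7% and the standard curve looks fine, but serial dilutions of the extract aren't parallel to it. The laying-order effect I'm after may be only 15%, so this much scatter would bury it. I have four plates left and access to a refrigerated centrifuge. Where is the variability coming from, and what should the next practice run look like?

Co-extracted lipid is the likeliest cause, since it traps testosterone and interferes with antibody binding, explaining the film, erratic recovery and non-parallelism. Uneven ether transfer or homogenisation may contribute, but your ELISA pipetting looks fine.

Use one plate and pooled spare yolk to compare your current method with this cleanup, each with four spiked and four unspiked aliquots plus a blank:

- Homogenise 50 mg in water with glass beads. Spike to roughly double the native content and equilibrate for an hour.
- Extract twice with 3 ml of 30:70 petroleum ether and diethyl ether, freezing the aqueous layer before decanting, then dry.
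- Redissolve in 1 ml of 90% ethanol and leave overnight at −20 °C to precipitate lipid.
- Spin cold at about 2,000 g for ten minutes, transfer the supernatant promptly and dry.
- Dissolve in a little ethanol, add buffer to meet the kit's solvent limit, and run four twofold dilutions.

Aim for consistent recovery above about 75%, a between-extraction CV under 10%, and dilution-corrected values within 15%. If film or non-parallelism persists, add C18 solid-phase cleanup.

For the real samples, homogenise each whole yolk first, because testosterone varies between layers, and keep clutches together within extraction batches and plates. Your 96 eggs in duplicate will need all three remaining plates.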